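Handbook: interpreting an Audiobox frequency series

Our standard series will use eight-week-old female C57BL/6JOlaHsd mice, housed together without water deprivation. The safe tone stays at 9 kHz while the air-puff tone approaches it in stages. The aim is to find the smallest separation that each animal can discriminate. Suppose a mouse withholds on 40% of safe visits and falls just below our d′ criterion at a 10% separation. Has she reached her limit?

The usual calculation counts every pokeless visit as withholding, including momentary visits, many of which are probably not drinking attempts. It yields more false alarms and higher thresholds than excluding brief visits, so this mouse might pass when rescored.

1. Inspect durations from before the first puff for a sharp peak of short pokeless visits. That period shows behaviour without learned avoidance.
2. If there is a peak, place the cutoff there before recalculating d′. Its position can vary between boxes and cohorts.
3. Omit all visits up to and including that duration, regardless of tone or poke, because selective removal would bias the rates. Expect false alarms to drop much more than hits.
4. Repeat with adjacent cutoffs to see whether her pass or failure depends on your choice.
5. Compare her brief pokeless share for each tone and stage with baseline, since filtering is not always more accurate. Punished-tone increases suggest lost hits, and safe-tone increases suggest lost real false alarms.
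6. Record both versions of d′ and threshold, with each tone's omitted share. If they disagree at 10%, enter that stage as dependent on scoring.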